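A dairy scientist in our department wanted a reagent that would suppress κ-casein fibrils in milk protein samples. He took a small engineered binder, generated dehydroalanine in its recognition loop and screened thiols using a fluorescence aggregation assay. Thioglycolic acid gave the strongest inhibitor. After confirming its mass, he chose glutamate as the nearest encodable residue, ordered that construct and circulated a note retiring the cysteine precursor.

Substituting the nearest natural residue is customary, but it copies only the side chain's approximate size and charge. His inhibitor contains D and L epimers and may have an altered loop, so all-L glutamate could forfeit the gain. A correct mass cannot settle this, and precedent is scarce. He should keep the precursor and compare four samples across one concentration range: the starting binder, the adduct, the glutamate mutant and that mutant after identical chemical treatment. Unless glutamate matches in dose response and mechanism, the improvement should be credited only to the chemically prepared binder.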